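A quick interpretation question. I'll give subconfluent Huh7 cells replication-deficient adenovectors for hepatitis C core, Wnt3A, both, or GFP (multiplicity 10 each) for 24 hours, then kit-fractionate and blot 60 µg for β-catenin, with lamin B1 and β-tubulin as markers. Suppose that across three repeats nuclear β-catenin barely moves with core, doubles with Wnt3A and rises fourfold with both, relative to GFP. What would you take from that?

Let me start with what independent effects would look like. Core adds almost nothing and Wnt3A takes you from one to two, so whether the effects add or multiply, I'd expect about twofold with both. You get fourfold, which means core roughly doubles the level reached with Wnt3A alone.

The one thing I'd pause over is that the combination gets a total multiplicity of 20, while the others get 10. Could extra vector account for it? Simply adding ten more units of replication-deficient vector would have to double nuclear β-catenin. Both doses are modest for Huh7 cells, the exposure is only a day, and the Wnt3A vector dose is unchanged. I could believe a small nonspecific shift, but a reproducible doubling is an unlikely result of that difference.

Your markers cover the fractionation itself. With even lamin B1 and little β-tubulin in the nuclear lanes, the differences aren't due to loading or cytoplasmic carryover. The pattern also makes biological sense. Without much Wnt, the destruction complex keeps free β-catenin low, so something that amplifies the signal may show little effect until ligand is supplied.

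So I'd take it that core does little to nuclear β-catenin on its own, but potentiates its Wnt3A-driven accumulation in Huh7 cells by about twofold, a greater-than-additive effect.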